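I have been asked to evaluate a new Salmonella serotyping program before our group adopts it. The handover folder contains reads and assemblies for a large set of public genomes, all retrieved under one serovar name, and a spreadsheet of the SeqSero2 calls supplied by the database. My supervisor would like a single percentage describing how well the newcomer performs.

What would I be scoring against? That spreadsheet records somebody else's run, and my own SeqSero2 run could contradict a few percent of it. If those conflicts mostly point to one related serovar, they could make up most of the newcomer's apparent mistakes. Evidence for the rate is narrow, so I need to measure it here.

I will first rerun SeqSero2 on everything, adding SISTR on assemblies and bettercallsal on reads. Every source gets a column, with separate ones for SISTR's antigen, cgMLST and overall calls. For each pair, I will divide matches by isolates compared, then sort conflicts by alternative serovar and antigen. Incomplete formulas and probable mixtures go aside.

Letting the cgMLST label arbitrate is tempting, but it names the nearest reference, whose antigens may differ. Instead, I will build a tree of the disputed antigen locus, including undisputed isolates and references for each alternative, and separately cluster allele profiles and gene content. I will relabel where local calls, tree and clusters agree. Groups supported only by genome similarity stay unresolved.

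My supervisor will get concordance, calculated with and without those groups.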